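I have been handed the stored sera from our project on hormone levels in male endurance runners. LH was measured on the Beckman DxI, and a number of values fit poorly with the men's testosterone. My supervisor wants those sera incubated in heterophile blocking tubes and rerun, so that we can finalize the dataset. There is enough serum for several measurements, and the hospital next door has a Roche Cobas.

My first instinct is to overwrite each old value with the blocked one. But Beckman's LH particles carry goat anti-mouse antibodies, and I would be adding mouse antibodies. That combination is the likely, though unproven, reason these tubes can falsely raise LH on this assay. Most sera should barely move, while a sizable minority could jump 2- to 40-fold. No correction factor can undo something so erratic.

So I need untreated and treated aliquots on both instruments, plus several interference-free controls, since a single control could easily escape the effect. I will plot treated/untreated ratios on a log axis and flag changes beyond 2.8 times the replicate coefficient of variation.

If a runner's LH climbs on Beckman and holds on Roche, I will suspect the tube and keep that value out of the dataset. A fall into agreement, allowing for the usual platform bias, would suggest real interference. Untreated disagreements need follow-up either way.

Evidence in adults is thin, so I will count how often our own sera double.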